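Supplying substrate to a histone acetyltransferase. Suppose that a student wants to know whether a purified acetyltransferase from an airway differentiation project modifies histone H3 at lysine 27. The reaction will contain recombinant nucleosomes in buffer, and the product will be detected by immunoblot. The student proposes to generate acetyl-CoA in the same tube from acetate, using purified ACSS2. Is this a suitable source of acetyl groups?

The source is suitable. Caution about ACSS2 belongs to living human airway basal cells with SLC25A1 knocked down, where its overexpression with acetate worsens ciliated differentiation and citrate supplied through SLC13A5 gives partial rescue. Whatever explains that behavior, a mixed tube of purified components has no compartments and no differentiation to impair. Its acetyl-CoA is freely available to the transferase.

Combine ACSS2 with acetate, coenzyme A, ATP and magnesium, then add the nucleosomes and acetyltransferase. Prepare parallel reactions lacking acetate or transferase. Incubate, blot for acetylated H3K27, and read the signal above those controls as enzyme activity.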